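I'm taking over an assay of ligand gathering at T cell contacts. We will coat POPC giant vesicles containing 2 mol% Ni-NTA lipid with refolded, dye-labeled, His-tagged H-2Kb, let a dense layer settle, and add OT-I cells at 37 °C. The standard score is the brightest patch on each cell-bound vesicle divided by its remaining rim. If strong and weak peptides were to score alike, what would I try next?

That score assumes the coat is uniform until a receptor arrives, although the coated surfaces will already have been pressed against each other. A protein needn't have a known taste for itself to gather in those places. Membranes crowd and orient it, which probably allows weak bonds to trap passing molecules.

In my dish, the brightest patch might belong to a neighbouring vesicle's contact and have nothing to do with the cell. Both peptides would then score high, and I could wrongly decide that the cells don't discriminate, or that the refolds are useless.

So I'd begin without cells. Refolded, labeled class I peptide-MHC can adhere and accumulate between Ni-NTA vesicles all by itself. I'd image each complex alone at our loading, with CD58 as the negative, and calculate contact intensity over the sum of both free membranes, after background subtraction. Values above 1 across three preparations, with a lipid dye near 1, would show self-binding.

Then I'd dilute the vesicles, record existing patches, and add cells. I'd measure the actual cell contact against that vesicle's free membrane, excluding its junctions with other vesicles. Self-binding batches can still report affinity, so I'd keep ours and check whether the stronger peptide gives more enrichment and ZAP70 recruitment.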